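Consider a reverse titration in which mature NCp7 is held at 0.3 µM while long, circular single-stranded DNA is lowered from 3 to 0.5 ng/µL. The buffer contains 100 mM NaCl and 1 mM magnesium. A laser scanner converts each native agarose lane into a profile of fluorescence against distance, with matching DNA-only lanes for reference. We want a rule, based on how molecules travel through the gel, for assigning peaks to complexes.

Assign peaks ahead of free DNA to compact complexes. Approximately, speed equals field strength times free-solution mobility times a sieving factor that rises as particles shrink. Bound protein lowers free-solution mobility, but bridging collapses the coil and raises the sieving factor. When the second effect wins, complexes lead, and counting only delayed peaks misses them.

Nucleotides per protein equal about 3 × DNA in ng/µL divided by protein in µM. Compaction peaks at 8–10, here 0.8–1 ng/µL. With less DNA, surplus protein encourages particles to fuse, so score trailing signal separately as aggregation.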